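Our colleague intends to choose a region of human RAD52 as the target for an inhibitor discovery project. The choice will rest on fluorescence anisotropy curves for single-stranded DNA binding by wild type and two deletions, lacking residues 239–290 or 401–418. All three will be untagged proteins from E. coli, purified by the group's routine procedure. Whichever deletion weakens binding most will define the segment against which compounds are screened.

Each anisotropy curve arises from all the assemblies in the tube, and for RAD52 these can include open and closed rings with identical SDS-PAGE bands. In one laboratory's preparations, both proposed deletions shift the balance towards closed rings, which bind single-stranded DNA about an order of magnitude more weakly. The ranking could thus follow ring proportions and direct the screen at a segment that open rings do not need for binding.

The picture is not the same in every lab, and some preparations show no open rings, so the group should inspect its own three proteins. Resolve each by high-resolution cation exchange over 0.2–0.6 M NaCl in 25 mM HEPES pH 7.0 with reductant. Hold at the first peak for five column volumes before continuing, gel-filter the pools individually, and identify them by electron microscopy class averages. Then collect the curves on matching forms, ideally open, at equal nominal ring concentrations.

The screen should wait for those curves. Select a segment as a DNA-binding target only if removing it weakens binding within the same ring form.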